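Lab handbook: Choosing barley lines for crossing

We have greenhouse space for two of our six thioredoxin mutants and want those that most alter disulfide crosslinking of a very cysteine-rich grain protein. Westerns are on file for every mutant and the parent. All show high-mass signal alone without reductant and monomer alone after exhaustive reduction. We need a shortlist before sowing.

Ranking normally uses these blots, but they cannot separate lightly from heavily crosslinked subunits, which both stay oligomeric until reduced.

1. Extract with N-ethylmaleimide to prevent new disulfides.
2. Heat aliquots identically in 0, 1, 4, 10 and 30% β-mercaptoethanol, because lightly linked subunits should escape first. This range is untested, but even 4% may reduce only partially.
3. Choose a dose leaving the parent partly monomeric, so shifts either way show.
4. Shortlist by departure from the parent in oligomer/(monomer + dimer + oligomer), confirming with independent extracts to exclude chance.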